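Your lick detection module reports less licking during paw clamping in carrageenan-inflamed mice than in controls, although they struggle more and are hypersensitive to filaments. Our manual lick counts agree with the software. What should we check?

Since your manual counts agree, the reduction is probably real. Most likely, the struggling includes paw shaking that displaces licking, so heightened pain can look like analgesia. I'd check these in order.

1. Look for competing responses. Rescore existing videos, blinded where possible, for seconds and bouts of shaking and licking. Note other struggling, biting the clamp, guarding and immobility. To check for displacement, plot shaking against licking for each mouse and see whether the licking deficit disappears when you exclude shaking and struggling time.

2. Score about five minutes after clamp removal. Controls should settle quickly, so prolonged licking plus more shaking during clamping indicates a heightened response. Compare with a pre-clamp baseline, since carrageenan alone can cause licking.

3. Check the effective stimulus. A spring clip opens further and presses harder on a swollen paw, which may favor escape. Measure force at both paw thicknesses and standardize placement.

4. Check whether they can reach the paw. Guarding, restraint or clip position can obstruct licking. Look for aborted attempts, and let the mice move freely once the clip is on.

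5. Look for general suppression. Reduced movement and grooming before clamping would suggest trying less carrageenan or another time point, though vigorous struggling makes this less likely.

If rescoring doesn't settle it, run a small force series. If inflamed mice lick more than controls only with a gentle clip, use that clip. Either way, prespecify shaking time, licking during clamping and licking afterward as main outcomes, reported separately alongside escape and filament thresholds. Define any combined score beforehand and show its components.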